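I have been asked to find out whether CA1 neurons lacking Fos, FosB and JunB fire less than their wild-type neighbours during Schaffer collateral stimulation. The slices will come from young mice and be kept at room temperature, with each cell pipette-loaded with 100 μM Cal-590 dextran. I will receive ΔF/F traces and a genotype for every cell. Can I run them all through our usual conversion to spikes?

A shared conversion would worry me if the cells were sorted by Fos-GFP expression after induction, since marked cells in such slices give smaller peaks for equal spike counts. My comparison, though, is triple knockout against wild type. With this dye, loading, age and temperature, those groups give similar signal per spike, so separate scales are unnecessary.

I will calculate integrated ΔF/F per second with identical settings, apply our usual conversion to both genotypes, and compare estimated firing within each mouse, taking uncertainty across animals.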